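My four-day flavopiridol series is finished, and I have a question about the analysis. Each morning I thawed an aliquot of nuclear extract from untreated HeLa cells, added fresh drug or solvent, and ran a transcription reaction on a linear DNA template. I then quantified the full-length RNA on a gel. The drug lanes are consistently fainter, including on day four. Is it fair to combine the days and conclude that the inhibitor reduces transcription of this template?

That conclusion is fair. A day-four result needs caution when living cells or animals have spent those days in inhibitor. They can restore target phosphorylation, or restore a transcript while phosphorylation remains low, so you would measure both soon after dosing and at the end.

Each of your reactions began with fresh extract from untreated cells, so nothing had a chance to adapt. Your days are simply technical repeats. Divide each drug band by that day's solvent band, summarise the ratios with their spread, and report that flavopiridol reduces full-length transcription in this extract.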